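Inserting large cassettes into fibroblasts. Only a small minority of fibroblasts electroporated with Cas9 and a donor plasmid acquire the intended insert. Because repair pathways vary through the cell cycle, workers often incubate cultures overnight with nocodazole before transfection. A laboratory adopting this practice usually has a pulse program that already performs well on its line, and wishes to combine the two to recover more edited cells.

Pulse tolerance must be re-established whenever cells are synchronized. Overnight nocodazole sensitizes fibroblasts enough that a standard program may kill the majority. The voltage is therefore reduced by about one sixth. Where 300 V is customary in a 4 mm cuvette, cells held for 15 hours at 0.7 µg/ml receive 250 V, as two 10 ms square pulses 10 seconds apart, and about four fifths can be expected to live.

The setting is refined by trying 75%, 85% and 100% of the customary voltage. Survival is the next-day ratio of live pulsed cells to live, identically treated and seeded, unpulsed cells. The best voltage yields the most living transfectants.

Since arrest improves insertion only modestly, it is often better omitted. Untreated cells are instead pulsed normally in 70 µg/ml nocodazole, plated without drug and refed after 15–18 hours. Apparent knock-in may rise around fourfold. The evidence is narrow and inconsistent between laboratories, so users should run a solvent control and sequence both insert junctions after about ten days.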